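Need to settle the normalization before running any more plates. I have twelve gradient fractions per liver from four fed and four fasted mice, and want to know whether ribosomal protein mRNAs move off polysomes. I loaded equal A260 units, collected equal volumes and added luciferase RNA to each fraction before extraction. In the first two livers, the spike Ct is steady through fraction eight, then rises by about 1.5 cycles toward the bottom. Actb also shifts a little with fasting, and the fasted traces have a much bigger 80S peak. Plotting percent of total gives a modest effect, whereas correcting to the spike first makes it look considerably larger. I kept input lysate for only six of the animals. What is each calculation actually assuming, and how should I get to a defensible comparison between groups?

Correct each fraction to its spike, then express it as a percentage of that gradient's corrected total. Assuming near-perfect PCR efficiency, calculate 2^(spike Ct minus target Ct) and divide by the sum across all twelve fractions.

Uncorrected percentages assume equal recovery and RT efficiency in every fraction, but your 1.5 cycles suggest nearly threefold undercounting at the bottom. Correction assumes that the spike was added equally and suffers the same losses as endogenous mRNA. Neither needs input lysate, so keep all eight animals.

Before running more plates, repeat the RT on light and heavy fractions using neat and fivefold diluted RNA. If the spike gap shrinks, you have inhibition, so dilute or clean up, using LiCl if heparin was present. If it persists, extraction loss in dense sucrose is likelier and correction is appropriate. Dilute any unextracted fractions two- to threefold first.

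Define polysomes from each trace with a fixed rule, such as three or more ribosomes, and calculate one polysomal percentage per transcript per mouse. Compare groups with Welch's t-test, reporting confidence intervals and the uncorrected result alongside.

The larger 80S peak and Actb shift fit a general fall in initiation, so show Actb as a comparator without normalizing to it. To claim selectivity, test whether ribosomal protein mRNAs shift further than Actb does.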